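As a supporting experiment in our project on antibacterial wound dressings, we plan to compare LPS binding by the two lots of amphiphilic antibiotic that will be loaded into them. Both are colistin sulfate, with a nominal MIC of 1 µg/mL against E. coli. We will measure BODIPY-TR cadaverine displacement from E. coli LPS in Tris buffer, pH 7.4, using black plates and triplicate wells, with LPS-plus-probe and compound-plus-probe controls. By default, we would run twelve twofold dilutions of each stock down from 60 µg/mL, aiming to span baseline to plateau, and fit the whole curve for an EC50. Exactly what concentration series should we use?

Twelve twofold dilutions from 60 µg/mL end at about 0.029 µg/mL. Taking colistin sulfate as roughly 1,400 g/mol, that covers about 43 µM down to 0.02 µM, so the main question is whether displacement falls comfortably inside this range.

The MIC is only a loose guide, because growth inhibition and probe displacement are different measurements, and the EC50 depends on how much LPS and probe are present. You have not given those amounts, so I am assuming the usual conditions of around 5 to 10 µg/mL LPS and a few micromolar probe. That provides binding sites in the low micromolar range, and from memory, polymyxins give midpoints of around one to a few micromolar in this assay. Your top concentration should then be at least tenfold above the midpoint and your bottom about fiftyfold or more below it, enough to define both ends of the curve.

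Colistin is amphiphilic, so micelles could in principle take up the probe and distort the upper plateau. However, it self-associates at around millimolar concentrations, far above your highest well, and your compound-plus-probe control would reveal a direct effect on fluorescence. Adsorption to plastic can deplete the most dilute wells, but these mainly define the baseline, and both lots are handled alike. Twofold spacing should put several points on the transition, which is adequate for a supporting comparison in triplicate. Since both lots are the same salt, equal mass concentrations are also a fair basis for comparing them.

I see little risk that your default will miss the curve, so use it for both lots: 60, 30, 15, 7.5, 3.75, 1.88, 0.94, 0.47, 0.23, 0.12, 0.059 and 0.029 µg/mL in the well, with your LPS-plus-probe control as the zero.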